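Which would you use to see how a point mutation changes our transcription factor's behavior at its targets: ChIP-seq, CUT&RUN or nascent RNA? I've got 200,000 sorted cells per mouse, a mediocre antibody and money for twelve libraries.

I'd use CUT&RUN, provided the antibody passes a small pilot. It suits 200,000 cells and tells you whether the mutant still reaches its targets. Transcription factor ChIP-seq usually needs millions of cells and a good antibody, and nascent RNA methods such as PRO-seq are demanding at your input.

Spend two libraries on the pilot, comparing your antibody with IgG in wild-type cells. Start with unfixed cells and antibody at 1:50 to 1:100 overnight, and run an H3K4me3 reaction alongside, checking for nucleosome-sized fragments without sequencing it. Look for peaks at known targets and enrichment of your factor's motif. If binding is transient, 0.1% formaldehyde for one or two minutes can help. Check too that the mutation lies outside the epitope and that mutant protein levels are normal, since either problem could look like a binding defect.

If the pilot works, use the other ten libraries for four mice per genotype and one IgG per genotype. Process the genotypes together with equal cell numbers, and add spike-in DNA so that a global loss of binding isn't normalized away. Aim for about 10 million paired-end reads each, with cleanups that retain fragments under 120 bp.

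Set aside 10,000 to 20,000 cells from every sort for RNA. Intronic qPCR at a few targets, with DNase treatment and no-RT controls, gives you a cheap estimate of transcription without using a library. Lost binding with lower transcription suggests a recruitment defect, whereas normal binding with lower transcription points to faulty activation or active repression. In that case, knock the factor down in mutant and wild-type cells if you can. If the mutant's targets recover, its protein was holding them down, which is possible even with a recessive allele.

If the pilot fails, put the remaining ten libraries into low-input, rRNA-depleted RNA-seq on five mice per genotype, analyzing intronic reads as a proxy for nascent transcription. I'd also go straight to that if you already know binding is intact, or mainly care which genes change. SLAM-seq is better for a rapid response to a stimulus, if your cells tolerate a short spell of labeling in culture.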